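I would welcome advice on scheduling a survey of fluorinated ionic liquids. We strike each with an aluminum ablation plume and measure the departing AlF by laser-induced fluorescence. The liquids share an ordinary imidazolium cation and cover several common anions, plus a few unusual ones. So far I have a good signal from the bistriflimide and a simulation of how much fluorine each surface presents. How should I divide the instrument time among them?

Build the schedule on a measured response for every anion. Scaling by your simulations, even with a factor of two for chemistry, could leave some liquids undetectable. Triflate presents CF₃ groups much as bistriflimide does, yet gives around a tenth of the AlF or less. Tetrafluoroborate presents far less fluorine and gives about as much as bistriflimide. Competing reactions or loss of AlF probably explain triflate's weakness, but the mechanism is unproven.

1. Assign each liquid a provisional signal ratio r to bistriflimide, using 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Support for these values is narrow, so check them on your apparatus.
2. Pilot every untested anion, allowing for a signal more than tenfold below the exposure prediction.
3. Multiply the reference averaging time by 1/r if signal shot noise dominates, or 1/r² if background does. Triflate may need about 14 or 200 times longer.
4. Start weak producers at high fluence, alternating with the reference at that same setting.
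5. Confirm surprisingly weak yields with independently sourced liquid checked by proton and fluorine NMR.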